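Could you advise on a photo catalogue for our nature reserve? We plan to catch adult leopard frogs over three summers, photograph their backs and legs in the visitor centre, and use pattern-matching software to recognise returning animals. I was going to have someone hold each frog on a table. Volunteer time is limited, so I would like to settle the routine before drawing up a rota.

A photograph records pose and lighting along with markings, so one frog can look different each time. Holding the legs in a fixed position keeps their markings comparable. In adult agile frogs photographed indoors and matched within a season by HotSpotter, holding the animal underwater puts the correct image first almost always, beating both dry holding and free swimming. My bet is that water helps by removing little skin shadows, though I suspect patterned backdrops cause much of the trouble with dry pictures.

I would expect some gain for you too, but check it for your species, software and gaps between years.

1. Use a plain background and shade throughout.
2. Have a volunteer hold each frog by the ankles, back upwards, easing its hind legs backwards.
3. Photograph a pilot group both dry and briefly submerged in shallow, clean water, at capture and recapture, including the following summer.
4. Search verified recaptures against a realistically sized catalogue and compare the correct images' ranks.

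Adopt the backdrop and pose now, and roster extra help for submerging only if those ranks improve.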